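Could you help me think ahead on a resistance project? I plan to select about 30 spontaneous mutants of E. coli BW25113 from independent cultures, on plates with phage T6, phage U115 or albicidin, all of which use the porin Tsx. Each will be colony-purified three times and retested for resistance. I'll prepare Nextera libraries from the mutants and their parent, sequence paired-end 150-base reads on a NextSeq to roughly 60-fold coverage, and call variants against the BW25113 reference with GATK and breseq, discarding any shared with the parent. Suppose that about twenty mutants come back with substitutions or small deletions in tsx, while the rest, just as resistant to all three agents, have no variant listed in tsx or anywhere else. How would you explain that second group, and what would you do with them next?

The second group most likely also has tsx knocked out, by insertion sequences such as IS1 or IS5, or sometimes by a larger deletion or rearrangement. I would examine that locus directly before proposing a new mechanism.

Resistance to all three agents points to their shared porin, and stability through three purifications argues for a genetic change. Transposition is a common cause of spontaneous gene inactivation in K-12. A 150-base read cannot span these elements, and reads from within them map to existing copies elsewhere, so GATK will usually list nothing. Although breseq often identifies such insertions, those it cannot resolve appear only as unassigned evidence, outside the mutation list.

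Start with breseq's unassigned junction and missing coverage tables, and look for clipped reads in tsx and its promoter. Then amplify the whole region alongside the parent. An insertion should enlarge the product by roughly 0.8 to 1.5 kb, and Sanger sequencing will identify it. Confirm that plasmid-borne tsx restores sensitivity, and reserve long-read sequencing for any mutants still unexplained.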